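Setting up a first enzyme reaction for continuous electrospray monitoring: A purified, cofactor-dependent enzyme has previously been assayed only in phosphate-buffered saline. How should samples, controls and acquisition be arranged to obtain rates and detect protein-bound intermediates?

First confirm activity in 100 to 150 mM ammonium acetate at your usual pH, since PBS suppresses electrospray. Acetate inhibits some enzymes, so if the rate falls well below that in PBS, assay in ammonium formate or bicarbonate too and use the best.

- Desalt twice, check cofactor retention, and use sodium-free substrate.
- Start with 5 µM enzyme and 50 to 200 µM substrate. Mix, record the dead time, and infuse at 3 to 5 µL/min at constant temperature.
- Use gentle source voltages, covering product and protein ions in 5 to 10 second blocks.
- Run controls lacking enzyme, substrate and cofactor. Inactive enzyme helps expose nonspecific adducts.
- Calibrate product against an internal standard, and check triplicate initial rates against your existing assay.

Plot intermediates as fractions of total protein signal. If turnover outruns mixing, measure rates with nanomolar enzyme, and catch intermediates separately using cooling or a mixing tee.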